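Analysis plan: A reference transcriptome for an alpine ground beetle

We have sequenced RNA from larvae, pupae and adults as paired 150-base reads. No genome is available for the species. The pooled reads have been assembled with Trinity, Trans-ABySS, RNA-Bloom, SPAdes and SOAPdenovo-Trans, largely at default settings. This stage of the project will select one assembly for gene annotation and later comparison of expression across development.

Competing assemblies arise because short reads leave isoforms, paralogs and sequencing errors ambiguous. Some programs retain many possible reconstructions, gaining completeness along with duplicates. Others keep fewer or stop at uncertain junctions, leaving leaner but often broken transcripts.

Read-based scores take sides in this trade-off. RSEM-EVAL tracks completeness and, despite penalizing size, tolerates substantial duplication and misassembly. TransRate favors correctness and low duplication but forgives fragmentation. Specifying just one would largely decide our result in advance. We will therefore proceed as follows.

1. All candidates will be filtered at 200 bases and given both scores using identical reads. Evidence from different laboratories is mixed, and the scores sometimes agree, so we will check the two rankings for reversals.
2. BUSCO single-copy, duplicated, fragmented and missing fractions will be tabulated separately. A threshold on total completeness would let redundant assemblies pass.
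3. Redundancy will be assessed from duplicated BUSCOs and TransRate's fraction of uncovered bases. Comparisons will be relative, since true isoforms and paralogs also contribute duplicates.
4. Full-length recovery will be assessed from complete BUSCOs and known insect proteins covered almost entirely by one contig. Pooling contigs would conceal breaks.
5. These separate measures will settle any disagreement. We will exclude clearly incomplete or fragmented candidates, then select the least redundant among those of similar completeness. An isoform survey would justify more redundancy, while costly follow-up of individual transcripts would justify more weight on TransRate.
6. If every sufficiently complete candidate is redundant, we will cluster and reevaluate, requiring lower duplication with complete genes preserved. A poorer RSEM-EVAL score alone will not disqualify the result.
7. Contigs matching unrelated proteins will be inspected for false joins, even in a lean assembly.

We will report both scores and the compromise made. The selection and cleanup rules are practical choices whose effects on annotation and expression accuracy have not been established.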